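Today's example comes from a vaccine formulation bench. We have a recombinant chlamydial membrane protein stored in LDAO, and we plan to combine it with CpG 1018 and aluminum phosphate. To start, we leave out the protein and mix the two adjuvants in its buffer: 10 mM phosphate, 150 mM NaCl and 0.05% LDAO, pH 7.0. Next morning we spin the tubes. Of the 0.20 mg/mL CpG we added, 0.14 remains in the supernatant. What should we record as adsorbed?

Many of you will say thirty percent. But think about the charges. CpG is negative, and so is aluminum phosphate at this pH. Why would they stick together?

Your first suspect should be the detergent. Although mostly neutral at pH 7, LDAO at this level can take unbound CpG out of solution, probably because its protonated fraction precipitates the oligonucleotide. That can happen in physiological salt with nothing visible in the tube. It also happens without aluminum, so your ordinary control may conceal the problem. The evidence is thin and differs among laboratories, which is why you will test it yourselves.

First, total the LDAO contributed by every stock, including the antigen you intend to add.

Second, and this matters most, prepare replicate aluminum-free CpG tubes with no LDAO, the carryover level and the full 0.05%, at every pH you plan to use. Mix for two hours, refrigerate overnight and spin, or copy your actual process.

Third, read the supernatants against matched blanks, diluting as needed. For CpG 1018, mg/mL equals A260 divided by the product of 25.6 and the path length in centimeters. Multiply by your dilution factor.

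Fourth, divide each concentration by that of the detergent-free tube. That is recovery. If it falls short, leave out one ingredient at a time to identify the cause.

Fifth, add aluminum only under conditions giving full recovery within replicate error. The bound fraction is then one minus the ratio of supernatant to control concentration. Only those data belong in an isotherm.

Sixth, compare your answer with the adjuvant's zeta potential, measured without CpG.

If LDAO is responsible, lower it as far as protein solubility allows. Or adsorb CpG to aluminum hydroxide in about 2 mM phosphate before adding antigen, which appears to protect it. Either way, recheck the complete formulation during storage, because losses can persist at a few thousandths of a percent LDAO when antigen is present.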